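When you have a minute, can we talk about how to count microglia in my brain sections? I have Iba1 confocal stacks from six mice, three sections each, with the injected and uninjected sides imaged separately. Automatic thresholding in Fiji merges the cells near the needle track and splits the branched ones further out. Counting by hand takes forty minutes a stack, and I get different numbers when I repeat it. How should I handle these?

I would count cell bodies in 3D, since the processes are causing both the merging and the splitting.

1. Blind the filenames and define fixed distance bands from the track, such as 0 to 100, 100 to 250 and 250 to 500 µm, with matching contralateral regions.
2. In Fiji, subtract background and apply a 3D Gaussian blur of about 1 µm, then a MorphoLibJ opening of 1.5 to 2 µm radius to remove processes. Convert these to voxels for each axis.
3. Threshold, separate touching somata with a 3D watershed and discard small fragments. If you have DAPI, require one nucleus per cell.
4. Check against about ten small, hand-counted crops spanning crowded and sparse areas. Marking each soma in Cell Counter at its sharpest plane, and excluding those touching three of the six faces, makes counts more repeatable.
5. Fix the settings and batch all 36 stacks.

If crowding still defeats it, train ilastik or Cellpose on a few crops. Where you cannot separate cells by eye either, report Iba1-positive volume fraction. A nuclear PU.1 co-stain would make future counts much easier.

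Express counts per mm³, average the sections and compare sides as paired data with n = 6. Call them Iba1-positive cells, because infiltrating macrophages near the track also stain.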